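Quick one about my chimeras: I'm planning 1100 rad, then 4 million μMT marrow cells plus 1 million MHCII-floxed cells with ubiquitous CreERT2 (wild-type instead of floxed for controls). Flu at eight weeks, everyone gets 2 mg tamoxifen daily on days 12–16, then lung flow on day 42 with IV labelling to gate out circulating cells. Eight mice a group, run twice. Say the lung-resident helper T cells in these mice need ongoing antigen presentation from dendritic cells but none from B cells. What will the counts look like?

Let's draw who comes from which marrow. The μMT cells cannot make mature B cells, so essentially all donor B cells come from the floxed marrow. Dendritic cells come from both, roughly 80% μMT and 20% floxed. Everything expresses MHCII during priming, and tamoxifen from day 12 then removes it from most B cells and about a fifth of dendritic cells.

Could that fifth matter, given that our T cells depend on dendritic cells? The loss will persist, because the floxed stem cells are deleted too. But the other four fifths keep normal MHCII, and a T cell can contact many dendritic cells over the following weeks. For a large drop, we would need presentation to be sharply limiting or the floxed marrow to engraft far above its input share. Neither is likely, since the μMT defect is specific to B cells. Even strict proportionality would cost only about 20%, which is small beside the usual spread in lung counts after flu.

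We might also wonder about tamoxifen or Cre toxicity. Both groups get the drug, and only about a fifth of donor T cells carry Cre, so even if the controls lack Cre, a large difference is unlikely.

So we expect similar numbers of IV-label-negative resident CD4 T cells in floxed and control lungs on day 42, with overlapping distributions and at most a slight dip in the floxed group. Antigen-specific germinal center B cells, and follicular helpers in the draining node, may well fall because they do rely on B cell presentation. To make the unchanged resident count convincing, we stain MHCII in the same lungs, expecting it to be gone from most B cells and retained on roughly 80% of dendritic cells.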